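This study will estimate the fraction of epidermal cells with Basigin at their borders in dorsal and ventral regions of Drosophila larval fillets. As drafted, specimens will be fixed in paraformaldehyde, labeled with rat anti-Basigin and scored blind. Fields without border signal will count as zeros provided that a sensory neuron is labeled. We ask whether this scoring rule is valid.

Border scores reflect staining order as well as protein distribution. Prior fixation can leave this antibody's epidermal signal undetectable while sparing neuronal signal, so the drafted rule could admit false zeros.

Fillets will instead receive primary while unfixed (1:100, no detergent, 15 minutes, room temperature). Three PBS rinses at 3-minute intervals will precede immediate fixation in 4% paraformaldehyde, permeabilization and secondary labeling. Epidermal knockdown will test the signal's specificity, which remains unconfirmed. Only live-labeled specimens will enter the analysis, and neuronal labeling will not be used to certify a zero.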